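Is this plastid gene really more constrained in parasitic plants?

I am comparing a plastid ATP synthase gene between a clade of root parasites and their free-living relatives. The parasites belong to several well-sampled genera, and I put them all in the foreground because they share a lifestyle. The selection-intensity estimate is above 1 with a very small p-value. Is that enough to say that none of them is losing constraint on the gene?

No. Your foreground shares a single K, so one genus can make it signal intensification while another is significantly relaxed. A common lifestyle does not guarantee common selection.

Choose the major well-supported subclades first, keeping each larger than a few short branches. Run RELAX on each, including its internal branches. Always name the same free-living branches as reference, and keep the other parasites out of both sets. After correcting for multiple testing, compare the K values. If they point in opposite directions, give results by subclade. A nonsignificant test cannot rule out relaxation.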